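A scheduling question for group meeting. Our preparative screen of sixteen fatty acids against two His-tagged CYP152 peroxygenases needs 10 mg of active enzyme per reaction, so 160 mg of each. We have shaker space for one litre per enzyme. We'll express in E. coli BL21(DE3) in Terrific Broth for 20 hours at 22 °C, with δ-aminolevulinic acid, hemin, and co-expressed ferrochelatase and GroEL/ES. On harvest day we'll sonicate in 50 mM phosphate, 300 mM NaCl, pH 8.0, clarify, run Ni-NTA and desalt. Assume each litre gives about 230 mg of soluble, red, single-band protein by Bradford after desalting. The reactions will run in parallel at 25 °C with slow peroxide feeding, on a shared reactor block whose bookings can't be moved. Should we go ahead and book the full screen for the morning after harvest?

The screen needs 160 mg of active enzyme from 230 mg of protein, so about 70% of each preparation must be functional, with nothing allowed for handling losses. The booking depends on whether that can be taken on trust.

Warmer, longer expression would give more protein but more aggregation, and the soluble yield shows that 20 hours at 22 °C is a reasonable compromise. Heavy chaperone expression can help folding while contaminating the product, but a single band argues against much GroEL. Peroxide both drives turnover and destroys haem, and slow feeding already favours turnover. None of these calls for a change.

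The expression level is less reassuring. More polypeptide means more enzyme only while haem incorporation keeps pace, after which it adds apoprotein. At a typical mass of 48 kDa, this yield requires nearly 5 µmol of correctly bound haem per litre, a substantial demand. The aminolevulinic acid and ferrochelatase improve the odds, but BL21(DE3) takes up hemin poorly, and surplus hemin can colour protein without activating it. A half-loaded preparation could still be soluble, red and a single band, yet supply only 115 mg, enough for eleven reactions. Bradford cannot distinguish that from full loading, and its own protein-dependent error could consume much of the margin.

Both preparations may prove sufficient, but nothing stated establishes it. A shortfall found on harvest evening could not be replaced by morning, since expression alone takes 20 hours.

The full screen should therefore not be booked for that morning. Instead, measure thiolate-ligated P450 by reduced CO difference spectrum after desalting, freeze the enzymes in aliquots with glycerol, and book once at least 160 mg of each is in hand and a thawed aliquot turns over a known substrate. Confidence in this scheduling choice is high, although the shortfall itself is only a risk.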